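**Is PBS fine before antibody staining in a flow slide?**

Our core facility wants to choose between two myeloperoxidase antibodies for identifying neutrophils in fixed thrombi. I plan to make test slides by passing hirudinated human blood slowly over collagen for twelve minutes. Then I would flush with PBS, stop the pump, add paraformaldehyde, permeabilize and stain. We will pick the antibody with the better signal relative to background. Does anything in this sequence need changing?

**Best answer:** Your sequence is fine for that purpose.

Flushing and stopping the pump do matter when someone is filming live neutrophils around these thrombi. Healthy cells crawl mainly upstream in hirudinated blood at low shear, and either a washout at 200 s⁻¹ or a standstill leaves them slower and without that bias. For such movies, you would keep whole blood running at 100 s⁻¹.

You, however, are judging antibodies on fixed material. Your result is the brightness of a stain against its background, and you have no speed or heading to preserve. The flush is useful here, since it clears loose blood cells and plasma proteins that would otherwise be fixed into the channel.

Prepare the slides for both antibodies from the same blood draw, and give them identical flushing, fixation and permeabilization. Try a few dilutions of each, include a suitable negative staining control, and keep the imaging settings comparable. Then flush with PBS as you intended and choose the antibody that marks the neutrophils most cleanly.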